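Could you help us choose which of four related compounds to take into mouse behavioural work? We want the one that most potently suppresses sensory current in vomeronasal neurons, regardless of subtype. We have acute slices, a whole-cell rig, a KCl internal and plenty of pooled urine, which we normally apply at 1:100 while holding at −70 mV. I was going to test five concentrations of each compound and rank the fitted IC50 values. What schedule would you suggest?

Your ranking will depend on partial reductions being measurable, and a urine response of 2–4 pA leaves those buried in noise. Schedule a change of stimulus first.

1. Prepare 10 nM E1050 (17β-estradiol 3,17-disulfate) each day, with equal DMSO in all solutions. Responsive cells should give around 500 pA at −70 mV, so even 20% inhibition is about 100 pA.
2. Run a pilot to confirm that size and its stability in your strain and internal, since it rests on limited data from mutant mice.
3. Reserve most of your rig time for finding apical responders. They may make up a tenth of cells or under a hundredth, and calcium imaging may help locate them.
4. Give repeated 5 s pulses in vehicle to determine spacing, rundown and the coefficient of variation. Use enough pulses per condition, n, that CV × √(2/n) stays under 0.07.
5. At each concentration, compute 1 − I(drug)/I(control) against that neuron's own control, and require recovery after washing.
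6. Fit the curves and rank the compounds by apparent IC50, with confidence intervals.

The ranking will apply to steroid-sensitive V1R neurons and will not identify the molecular target.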